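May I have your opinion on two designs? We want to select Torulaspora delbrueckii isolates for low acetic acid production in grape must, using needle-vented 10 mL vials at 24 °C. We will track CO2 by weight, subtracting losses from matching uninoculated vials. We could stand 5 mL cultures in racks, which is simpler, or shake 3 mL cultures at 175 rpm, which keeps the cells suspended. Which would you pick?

Evaporation is what people generally ask about, and your blanks already correct for it. I am more interested in what comes with keeping the cells suspended: a shallower liquid, a larger headspace and a constantly refreshed surface. Together these favour gas transfer, and where cells are short of oxygen, small inequalities in its supply can produce large inequalities in their products.

Your shaken design might therefore select for behaviour under aeration. If it inflates acetic acid, you would lose the very isolates that you hope to find.

I can only suspect this for Torulaspora. With Saccharomyces cerevisiae in such vials, 5 mL at rest gives the tightest replicates, and shaking loosens them, probably by admitting oxygen. Although a shaken 5 mL fill tends to yield less acetic acid, a shaken 3 mL fill can yield far more than wine contains, and excess acetaldehyde too. Its average CO2 curve may nevertheless track a larger shaken vessel's. Even for that species, the picture differs between laboratories.

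I would pick the standing 5 mL cultures, subject to a pilot of both designs with four isolates and six replicates. Compare coefficients of variation for kinetics and metabolites separately. Measure residual sugar as well, since your species may stall without air, and compare products at similar sugar consumption. If shaking raises both acetaldehyde and acetic acid across isolates, treat that as likely over-aeration and stay with the racks.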